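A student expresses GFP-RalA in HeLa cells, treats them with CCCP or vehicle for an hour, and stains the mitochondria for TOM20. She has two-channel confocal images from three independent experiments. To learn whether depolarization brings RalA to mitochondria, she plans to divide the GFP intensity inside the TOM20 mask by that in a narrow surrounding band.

**1. Could recruitment lower her ratio?**

Yes. After CCCP, Ral tends to form puncta beside mitochondria. These brighten the band, which is her denominator, so recruitment can resemble loss.

**2. Would a Manders coefficient solve this?**

No. It counts only shared pixels, so it can miss neighboring puncta entirely.

**3. What should she do?**

She should draw intensity profiles across mitochondria under each treatment. If the peaks are offset, she should measure proximity in both groups, for example by comparing puncta-to-mitochondrion distances with those of puncta randomly repositioned within the same region.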